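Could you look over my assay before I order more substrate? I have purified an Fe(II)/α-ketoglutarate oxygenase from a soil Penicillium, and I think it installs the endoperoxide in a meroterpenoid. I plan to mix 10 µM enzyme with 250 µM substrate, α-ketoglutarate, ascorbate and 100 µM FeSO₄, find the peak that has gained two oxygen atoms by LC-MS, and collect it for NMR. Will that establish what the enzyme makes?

Your iron exceeds your enzyme tenfold. Unbound Fe(II), kept reduced by ascorbate, can cleave an endoperoxide and leave an isomer of identical mass, so you could collect the wrong compound.

Omit FeSO₄ from the main reaction and rely on the metal retained by enzyme purified without chelators. Run your 100 µM recipe alongside, quench both without acid, and compare retention times. If iron replaces one peak with another of equal mass, collect the unsupplemented product. Direct evidence for this artifact is limited, so check whether Fe(II) and ascorbate alone isomerize a little of that product.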